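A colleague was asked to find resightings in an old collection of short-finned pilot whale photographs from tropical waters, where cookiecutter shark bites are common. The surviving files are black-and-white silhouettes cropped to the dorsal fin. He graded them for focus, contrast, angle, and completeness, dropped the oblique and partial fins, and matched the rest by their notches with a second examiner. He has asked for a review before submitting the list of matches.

Silhouettes are made by reducing a photograph to an outline, which removes all surface shading. Rejecting oblique views loses evidence when images show sunken bite scars on the body, because those can be more visible at an angle. These files contain neither bodies nor relief, however heavily bitten the living whales were. Only the notches remain, and turning the fin distorts them. His requirement for a complete, broadside fin was therefore appropriate, and the second examiner provided the usual confirmation. He should submit the list as it stands.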